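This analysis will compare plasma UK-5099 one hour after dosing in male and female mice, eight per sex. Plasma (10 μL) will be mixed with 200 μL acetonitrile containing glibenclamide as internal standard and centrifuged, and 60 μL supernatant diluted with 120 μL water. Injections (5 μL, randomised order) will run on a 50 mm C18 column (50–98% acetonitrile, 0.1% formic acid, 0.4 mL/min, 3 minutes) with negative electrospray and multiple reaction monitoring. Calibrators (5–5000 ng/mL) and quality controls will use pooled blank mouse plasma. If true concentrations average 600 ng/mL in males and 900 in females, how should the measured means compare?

I'll first work out how much reaches the instrument. Precipitation dilutes the plasma 21-fold and the water adds another threefold, giving 63-fold overall. So 600 and 900 ng/mL become about 9.5 and 14 ng/mL, or roughly 48 and 71 pg per injection. Could saturation compress the difference? Those are modest loads for multiple reaction monitoring, and the top calibrator is more than five times the higher mean, so any curvature would be evident in the standards.

Next I wonder about the injection solvent, since too much acetonitrile can distort an early peak. The final extract is about 32% acetonitrile, weaker than the starting 50%. Assuming a 2.1 mm bore, the column holds roughly 100 μL of liquid, so 5 μL is a small plug and the dead time is about 15 seconds. UK-5099 and glibenclamide are both lipophilic enough to be retained beyond that in acidified eluent.

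The remaining possibility is a sex-dependent matrix effect that pooled calibrators would miss. Male and female plasma differ somewhat in lipids and proteins, and glibenclamide need not track the analyte's suppression exactly. However, twenty volumes of acetonitrile should release protein-bound drug in both, and each injection contains the extract of only about 0.08 μL of plasma. To erase the difference, the analyte-to-standard response would have to be a third lower in females than in males. At this dilution, I would roughly expect a differential of a few percent.

I therefore expect measured means near 600 ng/mL in males and 900 ng/mL in females, with females about 1.5 times higher, subject to ordinary assay error and variation between animals.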